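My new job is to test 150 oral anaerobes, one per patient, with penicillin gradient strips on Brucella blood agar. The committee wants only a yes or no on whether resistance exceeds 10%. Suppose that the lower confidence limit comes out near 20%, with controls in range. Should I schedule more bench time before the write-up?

I'd be counting with a method that errs to one side, which matters when removing the error could reverse the decision. Strips can read penicillin MICs too low in fastidious anaerobes, for reasons unknown, so a small resistant fraction would need its susceptible results confirmed by agar dilution.

But my supposed interval already clears the threshold. Finding missed isolates would only lift the rate further above 10%, and the committee hasn't asked how far.

In that event I need no further bench time. I'll calculate the proportion and its binomial interval as usual, label it as measured by gradient strip, and answer yes. The strips may well undercount, but an undercount cannot undo that answer.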